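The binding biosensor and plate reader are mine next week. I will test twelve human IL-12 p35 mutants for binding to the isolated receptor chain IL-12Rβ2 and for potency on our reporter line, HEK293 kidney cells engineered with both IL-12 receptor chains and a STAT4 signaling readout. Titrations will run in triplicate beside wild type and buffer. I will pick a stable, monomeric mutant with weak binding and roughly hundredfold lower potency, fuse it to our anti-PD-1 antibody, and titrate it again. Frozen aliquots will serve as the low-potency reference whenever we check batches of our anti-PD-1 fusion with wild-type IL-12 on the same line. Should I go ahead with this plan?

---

Fusing a weakened cytokine to anti-PD-1 can restore much of its potency, because the antibody holds it near its receptors on PD-1-positive cells. That would spoil a low-potency reference if it happened in your assay. However, it requires PD-1 on the cell surface, and HEK293 cells given only the IL-12 receptor chains and a STAT4 readout should have essentially none. With nothing to tether it, the mutant fusion should stay weak. Your wild-type fusion will be read on the same line, so both report the activity of their cytokine portion, which is the comparison you need.

Binding to isolated IL-12Rβ2 may not track cellular potency exactly, since the p40 subunit engages IL-12Rβ1 and helps recruit the second chain within the membrane. A mutant could thus look nearly inactive on the biosensor and still signal. Because you are also selecting directly on reporter potency, that mismatch should not mislead you. Nor should ordinary assay noise, as a hundredfold shift is two log units, while even twofold scatter is only 0.3, and you have triplicates with wild type alongside.

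Attaching the antibody could itself shift potency through steric hindrance or a change in the number of cytokines per molecule. You titrate again after fusion, though, so the reference is defined by its measured behavior in its final form. Whether it ends up fiftyfold or two hundredfold weaker matters little, since either is easily distinguished from a good batch.

Finally, a mutant that was weak because it folded poorly might aggregate or drift over time, making an unreliable yardstick. Choosing a stable, monomeric protein guards against that, and frozen aliquots avoid repeated thawing.

I am confident that the design suits its purpose as a low-potency reference on this reporter line. Go ahead as planned next week.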